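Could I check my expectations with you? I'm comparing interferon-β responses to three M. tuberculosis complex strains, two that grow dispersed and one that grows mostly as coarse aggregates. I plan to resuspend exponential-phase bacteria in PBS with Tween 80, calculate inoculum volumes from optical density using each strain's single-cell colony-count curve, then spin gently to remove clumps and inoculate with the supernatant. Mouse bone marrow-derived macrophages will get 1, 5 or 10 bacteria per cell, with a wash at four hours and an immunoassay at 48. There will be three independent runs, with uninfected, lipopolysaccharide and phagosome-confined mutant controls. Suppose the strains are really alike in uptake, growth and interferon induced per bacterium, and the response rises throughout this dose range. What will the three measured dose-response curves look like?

Let me follow the bacteria through your steps. You read the optical density while the clumps are still present, fix the volume, and then spin. The dispersed strains lose little, so they arrive at about the intended dose. The third is mostly coarse aggregates, which Tween won't fully disperse, so most of what you measured ends up in the pellet. A single-cell calibration curve can't account for that loss.

If, for illustration, a fifth of the calculated dose remains, your 1, 5 and 10 become 0.2, 1 and 2 bacteria per cell. Since interferon rises with dose, every point drops. This would recur in all three runs while your controls looked fine. I'd spin first, measure the supernatant's density, and plate each inoculum, which should bring the curves together.

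As planned, though, the two dispersed strains will roughly overlap, and the aggregating strain will lie below them at every nominal dose, shifted to the right and falsely appearing to be a weaker inducer.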